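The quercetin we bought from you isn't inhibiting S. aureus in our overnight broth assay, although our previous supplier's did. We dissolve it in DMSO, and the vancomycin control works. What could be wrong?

My best bet is that less quercetin is staying in solution. It is poorly soluble in water and only weakly antibacterial, with MICs from tens to hundreds of µg/mL, so small differences between powders can erase the effect. Vancomycin wouldn't reveal this.

These are the causes I'd consider, likeliest first:

- The quercetin is undissolved or precipitating. Hydration and particle size affect how readily it dissolves. Make a fresh 25 mg/mL stock in dry DMSO and sonicate until clear. Prepare the dilution series in DMSO, then mix each step rapidly into warm broth at 1 to 2% final DMSO. Precipitate can also look like growth, so subtract cell-free blanks at every concentration.
- It has oxidised. Quercetin degrades in neutral or alkaline broth, often turning brown. Protect stocks from light, freeze single-use aliquots and dilute just before inoculating.
- The assay has shifted slightly. A heavier inoculum or different broth can hide weak activity. Use your original medium and confirm about 5 × 10⁵ CFU/mL by plating.
- The dose is too high, if you test only one or two concentrations. Quercetin can inhibit S. aureus within a narrow window, with growth returning above it, possibly through aggregation. This doesn't hold in every lab or strain, so check yours with the series below.
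- The powders differ in composition. Compare the certificates, since our lot could be at fault or an impurity could have contributed to the earlier activity. The dihydrate needs about 12% more mass than the anhydrous form, although that alone would only affect a borderline result.

The quickest test is to run fresh stocks of both powders on one plate, in twofold steps from 500 down to about 8 µg/mL, with a matched DMSO control. Read every well even if the highest grow, and repeat the series if only lower ones inhibit. Check the blanks for crystals after dosing and the next morning, and plate ambiguous wells for counts. If both powders work, suspect the previous stock or dose, and if both fail throughout, look at the assay. If only ours fails and it precipitates more, solubility is the likely cause. Otherwise, compare them by HPLC.

If you have no old powder left or ours still fails, send us the lot number, concentrations and both certificates so we can investigate and discuss a replacement lot.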